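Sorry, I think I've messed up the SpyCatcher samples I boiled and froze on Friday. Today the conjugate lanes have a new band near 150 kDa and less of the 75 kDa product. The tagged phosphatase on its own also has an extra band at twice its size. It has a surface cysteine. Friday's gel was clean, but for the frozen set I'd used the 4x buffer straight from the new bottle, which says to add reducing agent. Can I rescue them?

Yes, very probably. Without reducing agent, the phosphatase's surface cysteine can form a disulfide between two molecules, which explains both the doubled phosphatase band and the 75 kDa conjugate turning up at 150 kDa. Reduction reverses that and leaves the SpyCatcher bond intact.

Thaw the samples, warm them until any precipitated SDS dissolves, and add fresh DTT to 50 to 100 mM, for example 1 µL of 1 M stock per 10 µL. Heat at 95 °C for five minutes, spin and load promptly. If you have no DTT, 5% beta-mercaptoethanol works too.

Try it first on a portion of one conjugate sample and the phosphatase control, with untreated portions a couple of lanes away, since reductant diffuses sideways. Both upper bands should collapse back to the expected sizes. If they persist, try 25 mM neutralised TCEP. Anything surviving that is probably heat-induced aggregate, in which case I'd repeat the reactions and heat at 70 °C for ten minutes.

Keep the remaining samples frozen until you need them. If you're quantifying an incomplete reaction, take the percentages from Friday's gel, because leftover partners may keep coupling in stored sample buffer. It's also worth writing "add DTT" on the new bottle's cap.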